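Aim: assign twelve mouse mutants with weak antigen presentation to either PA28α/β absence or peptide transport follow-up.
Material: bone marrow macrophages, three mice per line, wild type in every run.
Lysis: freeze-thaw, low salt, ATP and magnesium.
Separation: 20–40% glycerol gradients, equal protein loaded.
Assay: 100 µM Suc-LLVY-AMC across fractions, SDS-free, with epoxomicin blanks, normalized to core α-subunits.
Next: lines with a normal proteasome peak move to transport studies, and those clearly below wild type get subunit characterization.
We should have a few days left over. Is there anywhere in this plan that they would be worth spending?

Freeze-thaw lysis in low salt favors retention of the salt-sensitive PA28 association, and omitting SDS avoids artificially opening the 20S gate and hiding the activator's contribution. Epoxomicin blanks account for other proteases, normalization to core subunits corrects for proteasome abundance, and three mice with concurrent wild type give reasonable protection against animal and run variation.

All of that could work while a line lacking PA28α/β is still sent to transport studies. ATP and magnesium preserve 26S proteasomes, whose 19S caps open the gate and support vigorous Suc-LLVY-AMC cleavage without PA28. In macrophages with no stated interferon-γ stimulation, these particles may supply most of the main peak. PA28-bound cores may contribute only a lighter shoulder, while hybrids overlap the 26S region, and some PA28 can dissociate during a long spin even in low salt.

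A deficient line could therefore have a peak within the wild-type range, although findings on whether this assay detects subunit loss vary between laboratories. Its blanks would be clean, its core subunits normal and its replicates consistent. Nothing in the plan establishes how much of the wild-type peak depends on PA28, so a normal peak cannot safely exclude its absence. A low peak is ambiguous too, but those lines already receive subunit characterization, which would correct the interpretation. The costly error lies in the other branch, where PA28 is never examined again.

More gradients would repeat the same ambiguity, and removing ATP would require validating a changed assay. Since the question is whether two proteins are absent, measuring them directly is quicker and needs only aliquots of the lysates already planned.

The spare days should go to immunoblotting unfractionated lysates from all twelve lines for PA28α and PA28β, alongside wild type and with core α-subunits as the loading reference, before any assignment. Lines with either protein missing or severely reduced go to PA28 follow-up whatever their peak. Those with both proteins and a normal peak move to transport studies, and those with both proteins but a low peak keep their planned subunit characterization.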